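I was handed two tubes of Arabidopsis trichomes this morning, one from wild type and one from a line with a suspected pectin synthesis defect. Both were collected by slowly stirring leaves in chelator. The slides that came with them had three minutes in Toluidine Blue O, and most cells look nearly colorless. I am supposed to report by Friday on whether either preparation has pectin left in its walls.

I can't call this pectin loss yet. Five minutes would suit vortexed trichomes, but these were stirred, and their walls are probably intact enough to slow the dye's entry. I'll restain fresh aliquots in 0.01% dye for at least an hour in the dark.

That hour isn't a proven minimum, so I'll check 5, 30, 60 and 120 minutes and score both genotypes at one time when neither is still gaining positives. I'll suspect depletion only if long staining and Ruthenium Red are both weak, and then I'll ask for chemical confirmation.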